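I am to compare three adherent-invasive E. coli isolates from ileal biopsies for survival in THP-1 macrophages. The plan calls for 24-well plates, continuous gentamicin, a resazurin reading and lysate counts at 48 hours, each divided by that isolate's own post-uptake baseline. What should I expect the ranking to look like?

Unequal uptake is the obvious concern, but the separate baselines take care of it.

What bothers me is that one pool is being used to report on one of its several drains. The level falls whichever drain opens. I remember that a drug which blocks receptor shedding can seem to fail inside tumours, probably because synthesis and internalisation also shift the surface level.

My second drain is live exit into gentamicin. I should expect any frequent leaver to rank too low, and resazurin can look normal while scattered dying macrophages eject bacteria. Release can differ about tenfold between isolates, enough, if sustained, to separate counts roughly threefold in a day. I can't predict which isolate that will affect, or how much of its deficit it will explain.

So at 46 hours I'll wash twice, plate the last wash and add antibiotic-free medium. At 48 I'll plate all the supernatant, then the lysate, and report the fraction released beside retention. An isolate with low retention and high release won't be labelled a poor survivor. First, though, I need timed colony counts of macrophage-free supernatant for all three, since sparse bacteria can divide without moving the optical density. Any rise within two hours means a shorter window.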